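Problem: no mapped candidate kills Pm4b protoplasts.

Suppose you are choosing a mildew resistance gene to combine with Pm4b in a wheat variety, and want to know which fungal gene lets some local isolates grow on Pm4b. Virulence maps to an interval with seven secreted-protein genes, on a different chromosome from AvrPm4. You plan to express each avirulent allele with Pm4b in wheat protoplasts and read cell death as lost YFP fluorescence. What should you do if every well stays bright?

Bright wells arise whenever the receptor has nothing to recognise, even if the causal gene is on the plate. Mapping finds what differs between isolates, and the recognised effector, AvrPm4, is largely conserved. Virulence on Pm4 maps mainly to a suppressor, SvrPm4, which causes no death with Pm4b alone. To see a suppressor, you must supply death for it to reduce.

1. Check AvrPm4's sequence and expression in a few virulent and avirulent isolates. If its variation tracks virulence, test those variants with the receptor first. If it is intact and expressed in both groups, continue.
2. Confirm that Pm4b plus AvrPm4 kills your wheat protoplasts. Do not substitute Nicotiana benthamiana leaves, where this pair causes no death.
3. Transfect 0.5 pmol of plasmid for each of the two Pm4b isoforms, against 3 pmol each for effector and YFP. Include a receptor-only control, because transiently expressed Pm4b-V2 is partly autoactive.
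4. Test both the virulent and avirulent alleles of all seven candidates with Pm4b plus AvrPm4, as well as with Pm4b alone. This is the change that matters most.
5. Equalise total DNA with GUS plasmid.
6. Look for a virulent allele that leaves more fluorescence than Pm4b plus AvrPm4 only, while its avirulent counterpart does not.

Is this sure to work? No. Direct suppression is established for the SvrPm4 allele from GBR_JIW2 in protoplasts stably overexpressing Pm4b, and other variants may behave differently. Run that allele beside the inactive one from CHE_96224 to see whether your setup detects the difference. SvrPm4's role during infection rests on association and linkage, so check any proposed partner gene against your Pm4b-virulent isolates on seedlings.

Keep all seven candidates, and repeat the screen with AvrPm4 present before using it to choose the partner gene.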